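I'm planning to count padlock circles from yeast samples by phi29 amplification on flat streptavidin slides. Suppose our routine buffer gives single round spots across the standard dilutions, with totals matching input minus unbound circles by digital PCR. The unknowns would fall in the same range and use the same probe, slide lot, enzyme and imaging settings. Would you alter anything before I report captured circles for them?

I wouldn't. Slide counts go wrong when products spread into dim, irregular shapes that get skipped or divided, and that is when amplifying in 15% PEG 4000 can help. In your case, the spots would be single and round, and their number would agree with an independent measure of capture. That verifies one spot per circle, which linearity alone couldn't do. Include your usual blank and standard, and calibrate ligation separately if you later want original target copies. Run the unknowns in your routine buffer.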